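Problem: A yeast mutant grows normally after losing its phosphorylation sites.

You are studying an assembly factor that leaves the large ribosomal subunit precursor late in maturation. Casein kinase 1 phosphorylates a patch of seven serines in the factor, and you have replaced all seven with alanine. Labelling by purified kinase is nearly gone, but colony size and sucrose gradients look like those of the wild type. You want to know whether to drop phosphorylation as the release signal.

Most people would move on to another signal, but this mutant cannot justify that. If the serines also help grip the particle, replacing all seven may let the factor fall off unphosphorylated, hiding a block that fewer substitutions would expose.

Mutate only the best kinase matches, looking for conserved serines three residues apart. Run this mutant and overlapping pairs beside the wild type and full mutant, then pursue whichever stays most bound. Evidence for this masking is thin and the loosened grip is inferred, so check whether less salt extracts the full mutant.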